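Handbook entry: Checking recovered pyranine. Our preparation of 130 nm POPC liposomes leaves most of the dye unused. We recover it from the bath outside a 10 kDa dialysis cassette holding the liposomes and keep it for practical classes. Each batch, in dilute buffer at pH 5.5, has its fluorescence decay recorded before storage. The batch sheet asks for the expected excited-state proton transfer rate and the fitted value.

Enter the bulk-water value, about 9 ns⁻¹, as the expected rate. Transfer can be roughly twice as slow when pyranine is enclosed in small POPC liposomes, probably because it interacts with the concentrated lipid around it. This sample comes from the bath, and the cassette retains the liposomes, so the ordinary solution analysis applies.

1. Dilute an aliquot in the same buffer to an absorbance below 0.1 at the excitation wavelength, which limits inner-filter effects.
2. Excite near 400 nm and collect at 440–470 nm, because this band follows the protonated form as it loses its proton.
3. Record the instrument response, because it can appreciably broaden a decay lasting only about 110 ps.
4. Fit the initial decay with that response included, starting at 9 ns⁻¹ and letting the rate float. Treat the long tail separately, since it reflects recombination.
5. Compare with fresh dye at matched buffer and pH, then enter the fitted value. The two should agree, because earlier contact with liposomes has no lasting effect on dissolved dye.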